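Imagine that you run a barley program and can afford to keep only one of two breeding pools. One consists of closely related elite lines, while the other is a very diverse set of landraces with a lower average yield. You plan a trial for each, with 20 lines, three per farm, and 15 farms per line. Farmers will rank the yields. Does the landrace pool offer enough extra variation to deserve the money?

Your instinct will be to estimate line means from the ranks, weight them by precision and calculate each pool's spread. That can cheat the landraces. At modest replication, this procedure tends to understate the genetic SD once it is about twice the residual SD or larger. You could discard a pool because you missed the very diversity you wanted.

Why? One plausible explanation is that habitual winners and losers have such uncertain means that the weighting all but ignores them.

So change the replication before you sow. Allow about 30 farms per line where the ratio is below two, and more above it, possibly upward of 100. To settle the number, simulate the design at least 30 times at each of several true SDs, some far above your guess. Analyze the values both ranked and unranked, and count the failed fits. If both recover the truth with few failures, proceed. If both miss, rethink the design and analysis. If only the ranks let you down, add farms or weigh the grain before choosing a pool.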